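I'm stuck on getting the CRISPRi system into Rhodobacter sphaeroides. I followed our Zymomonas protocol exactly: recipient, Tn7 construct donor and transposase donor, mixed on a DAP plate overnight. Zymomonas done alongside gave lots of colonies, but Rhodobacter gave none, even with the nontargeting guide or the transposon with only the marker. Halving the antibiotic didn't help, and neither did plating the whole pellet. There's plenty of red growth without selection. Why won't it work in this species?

Tn7 does work in R. sphaeroides, but triparental mating can give no colonies, probably because the suicide plasmid supplies too little transposase before it is lost. Your controls argue against faulty donors or CRISPRi toxicity.

First add a fourth strain, a DAP-requiring E. coli carrying the conjugal helper pEVS104. It improves recovery even when the donors already carry RP4, for reasons that are unclear.

In parallel, put a pBBR1 plasmid constitutively expressing tnsABCD into Rhodobacter, since having transposase ready helps substantially. Grow this recipient under plasmid selection, then mate in the transposon. Cure integrants by growing for 24 hours without selection and patching about twenty colonies for loss of the plasmid marker. Confirm the glmS junction by PCR.

If colonies remain scarce, change the mating medium, since rich plates let E. coli outgrow Rhodobacter, and glucose makes it acidify the spot. Wash the donors and actively growing recipient, mix about four parts recipient to one of each E. coli strain by OD, and spot densely on Sistrom's agar with 0.3 mM DAP. Mate at 30°C for 24 and 48 hours. Recover for four hours in Sistrom's without DAP, then select and allow five to seven days.

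Alongside, mate a mobilizable pBBR1 plasmid into the wild type, ideally with the same resistance cassette, under both old and new conditions. If it works only under the new ones, transfer was a problem.

If it fails under both, suspect the marker, whose promoter may work poorly here. Try a cassette proven in Rhodobacter, such as Tn5 kanamycin resistance at 25 µg/ml.

If Tn7 still fails, integrate the CRISPRi cassette at a neutral site using pK18mobsacB, or carry it on pBBR1 for quick knockdowns.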